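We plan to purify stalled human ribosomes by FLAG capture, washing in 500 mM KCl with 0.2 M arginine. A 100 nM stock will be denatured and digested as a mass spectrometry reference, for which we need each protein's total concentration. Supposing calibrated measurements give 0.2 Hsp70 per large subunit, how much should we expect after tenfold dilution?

A whole-particle ratio merges molecules bound at different sites, which causes error when someone assigns them all to one. With this wash, the 40S can come off, and Hsp70 probably binds uncovered eL24. Calling that nascent-chain engagement would overstate it, so such a claim needs subunit composition, a length series and crosslinks.

You, however, need only the total in a digest. Your Hsp70 may well be on eL24, but it yields the same peptides wherever it sat.

Use the ordinary calculation. Taking your stock as 100 nM large subunits, it contains 20 nM Hsp70, so expect the equivalent of 2 nM after dilution. Record that value and prepare the reference as planned.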